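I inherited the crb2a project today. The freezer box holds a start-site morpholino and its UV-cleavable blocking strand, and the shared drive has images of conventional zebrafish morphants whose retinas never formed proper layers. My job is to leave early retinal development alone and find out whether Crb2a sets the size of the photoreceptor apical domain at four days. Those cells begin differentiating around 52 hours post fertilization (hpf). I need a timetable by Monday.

The natural first try is to shine the light at 50 hpf, keeping the gene on as long as possible. But what would that remove? It would only stop new synthesis, once the morpholino had found its target. Crb2a already in the membrane could keep working through differentiation, and I might wrongly call it dispensable. Even 42 hpf is probably too late.

So I should count back nearly a day: 52 − 22 = 30 hpf. That lands inside the period I want to protect, which feels wrong, but the lingering protein should cover layering for a while.

The figure has little evidence behind it, and I don't know this protein's lifetime. I'll bracket it with 24, 30, 36 and 42 hpf, stain for Crb2a at 52, and take the latest time with a clear defect and good layers.

First I'll anneal the strands 1:1 and confirm that light at 5 hpf recreates the conventional phenotype. Unlit injected siblings stay until fixation in case of leaks. I'll also count photoreceptors before measuring them, since I could lose half the rods or more.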